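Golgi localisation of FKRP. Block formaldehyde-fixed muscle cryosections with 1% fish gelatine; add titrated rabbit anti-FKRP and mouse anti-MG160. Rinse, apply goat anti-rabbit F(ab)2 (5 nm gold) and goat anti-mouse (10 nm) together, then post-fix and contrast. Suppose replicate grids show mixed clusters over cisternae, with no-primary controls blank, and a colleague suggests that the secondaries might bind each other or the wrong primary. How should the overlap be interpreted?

The colleague's suggestion contains two mechanisms. For the secondaries to bind each other, one would have to recognise goat immunoglobulin. Both were raised in goats, which are tolerant to their own IgG, so this is very unlikely. There is also no protein A or similar reagent to bridge them. Recognition of the wrong primary is more conceivable, since rabbit and mouse IgG share some epitopes, and no-primary grids cannot reveal it. However, secondaries for double labelling are normally cross-adsorbed, and residual binding should contribute only occasional particles. Creating consistently mixed clusters would require cross-reaction approaching the intended reaction in strength, which is improbable with such reagents.

The other materials offer little means of pairing the labels. Fish gelatine is a protein blocker that supplies no mammalian immunoglobulin for the conjugates to recognise. Residual aldehyde, sticky gold or endogenous tissue IgG could retain secondaries, but would do so on the blank grids too. Post-fixation secures antibodies after unbound material has been washed away, and contrasting does not normally produce uniform, round particles of two defined sizes.

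The labels themselves do limit resolution. A primary and secondary together can place gold roughly 15 to 30 nm from the epitope, comparable to the thickness of a cisterna. That is too coarse to establish molecular contact, but ample for assigning label to a Golgi stack hundreds of nanometres across, particularly when the cisternae are independently visible.

The overlap should be read as genuine localisation of FKRP to MG160-positive Golgi cisternae, without implying that the two proteins bind each other. Omitting each primary in turn while retaining both secondaries would answer the colleague directly, and is expected to leave only the appropriate particle size.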